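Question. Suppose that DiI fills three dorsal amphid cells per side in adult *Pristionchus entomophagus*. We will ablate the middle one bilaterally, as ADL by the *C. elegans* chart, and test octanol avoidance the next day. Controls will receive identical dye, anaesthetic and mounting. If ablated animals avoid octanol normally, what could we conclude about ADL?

Model answer. Handling could affect behaviour, but the matched controls account for that.

The weak link is that the target's identity rests on one label, interpreted with another species' key. Labels often reach additional cell types under conditions that nobody originally surveyed. At zebrafish tail wounds, a supposed macrophage reporter also lights up some neutrophils, so that one cell's behaviour gets credited to the other.

Here the laser might remove a different dye-filled neuron, and an intact ADL would be declared dispensable. The related *P. pacificus* gives grounds for suspicion. Its trio resembles the ASK, ADL, ASI row of *C. elegans*, yet is most likely ADF, ASK, ADL, apparently because uptake has changed between homologs. The order in *P. entomophagus* needs its own check.

We could therefore conclude only that the middle cell is unnecessary in this assay. To name it, trace all three axons in intact animals, seeking ADL's route outside the amphid commissure and laterally into the nerve ring. Inspect the anterior ending too, since two cilia on a bulbous base would suggest ADF. If the ADL axon belongs to the posterior cell, repeat the ablation there.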